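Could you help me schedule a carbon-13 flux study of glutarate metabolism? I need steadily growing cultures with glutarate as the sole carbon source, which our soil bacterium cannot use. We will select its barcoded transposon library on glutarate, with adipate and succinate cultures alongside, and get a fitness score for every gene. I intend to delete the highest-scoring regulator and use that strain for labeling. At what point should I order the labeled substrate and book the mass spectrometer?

Book once a rebuilt strain grows well. Scores are relative, so among nongrowers even a feeble mutant can score enormously. First grow the top in-frame deletion beside wild type on glutarate, in replicate. If it grows poorly, also delete a regulator that is positive on glutarate, however weakly, strong on adipate but not succinate, and near catabolic genes. Include it even if its deletion alone gives nothing. Such a pair gives robust growth in one Ralstonia strain, but yours needs checking. Compare the double with both singles and wild type, and order label only for a strain that grows well.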